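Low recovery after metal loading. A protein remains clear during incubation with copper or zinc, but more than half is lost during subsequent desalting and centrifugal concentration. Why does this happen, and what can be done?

The likeliest cause is that excess metal bridges surface histidines or cysteines, forming aggregates too small to cloud the solution, which then stick to the resin or membrane. Ordinary adsorption comes next, especially below 0.1 mg/mL, followed by leakage through the concentrator.

To tell them apart, process a small metal-free control in parallel and measure protein at each step, including the filtrate. Use Bradford, since copper can distort A280 and BCA readings.

- If only the loaded sample is lost, suspect aggregation. Add 1.0 to 1.1 equivalents per site gradually to 10 to 50 µM protein, with 150 mM NaCl and the pH at least one unit from the pI. Rescue by EDTA suggests bridging, while oligomers seen only on nonreducing SDS-PAGE suggest copper-driven disulfides, which call for less copper and oxygen-free loading.
- If both are lost, suspect adsorption or overconcentration. Use a small spin desalting column and a regenerated cellulose membrane, mix between five-minute spins, and rinse the membrane afterwards.
- If protein appears in the filtrate, use a new device with a cutoff no more than a third of the protein's mass.

If recovery stays poor, concentrate the apoprotein first, then introduce the metal and remove the excess by dialysis, which avoids both troublesome steps after loading.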